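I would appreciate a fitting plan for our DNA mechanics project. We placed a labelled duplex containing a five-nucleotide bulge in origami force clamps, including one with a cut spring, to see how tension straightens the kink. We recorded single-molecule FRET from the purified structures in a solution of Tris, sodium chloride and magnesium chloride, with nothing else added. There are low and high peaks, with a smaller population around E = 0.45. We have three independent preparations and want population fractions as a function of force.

Fit all three populations with free areas, and keep the middle one in your totals. Origami FRET data call for a fixed-area background component when middle density arises from having protein and the carrier together, is absent from the free duplex with protein, and persists across the origami series. Your kink comes from a bulge and your samples contain no protein, so that reason for constraining the fit is absent.

First, process every sample with the same correction factors and burst selection, retaining molecules with an active donor and acceptor. Normalise each histogram to unit area.

Second, locate the peaks in the histograms where they are best resolved. The cut-spring sample provides your unloaded reference. Use those centres and widths as starting values, allowing for the possibility that tension gradually opens the kink and moves a peak.

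Third, fit each histogram with up to three Gaussians, letting the areas vary independently between forces. This matters most, because holding the middle area constant would transfer any real change in that population to its neighbours. Inspect the residuals, and allow a component to fall to zero where the data do not need it.

Fourth, calculate each fraction as p_i = A_i/(A_low + A_middle + A_high). Do this separately for the three preparations, and use their spread to estimate uncertainty. Where peaks overlap, repeat the fit from different starting values to check that the areas are stable.

Fifth, plot both the fractions and the peak centres against force. Changing areas suggest redistribution among populations, while moving centres can reflect gradual deformation or rapid averaging.

Finally, report the middle population alongside the others, without assigning it a bend angle from the fit alone. It could reflect a distinct conformation, a different dye environment, or exchange with dwell times comparable to or shorter than a burst. You can obtain the fractions from the data you already have.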